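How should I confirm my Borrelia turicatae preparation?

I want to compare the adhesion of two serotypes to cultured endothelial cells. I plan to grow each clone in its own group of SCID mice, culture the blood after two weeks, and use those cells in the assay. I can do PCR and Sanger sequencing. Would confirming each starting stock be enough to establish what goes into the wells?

Most people would sequence the stocks and trust the SCID mice to keep them unchanged. However, the related B. hermsii switches its expressed surface protein gene without antibody, and after a large dose of strain DAH, most day-10 SCID blood cultures contain founder and variants together. I'd bet on similar trouble in your species, which could blur a real difference in adhesion.

For each clone, test the inoculum and blood from a few mice at about day 3 and at two weeks. Do this both directly and after culture. Use primers suited to the B. turicatae expression locus, since amplifying a silent gene copy tells you nothing about serotype. Look for double peaks, and blend your two serotypes in known ratios to learn what you can detect.

If only the late samples are mixed, my opening move would be an early harvest, assuming it gives enough cells. For a mixed stock I'd try recloning, and for mixtures that show only after culture I'd try a shorter incubation. Set your harvest date after this check, and compare adhesion only between preparations that pass typing.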